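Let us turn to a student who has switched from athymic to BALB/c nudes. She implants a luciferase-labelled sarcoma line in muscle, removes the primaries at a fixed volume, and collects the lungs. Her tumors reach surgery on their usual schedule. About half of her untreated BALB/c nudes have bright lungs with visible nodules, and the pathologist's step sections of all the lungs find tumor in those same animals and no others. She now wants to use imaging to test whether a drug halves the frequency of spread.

The fraction of lungs that glow is the fraction with metastases multiplied by the chance of detecting them, and that chance depends on their size. This is why a strain switch deserves a moment's thought. If the new host keeps deposits tiny, the lungs can go dark although just as many contain tumor, and you must then score and power on histology.

But look at what her pathologist found. In the new host, the bright lungs contain tumor and the dark ones show none. Her lesions are large enough to detect, so she should go ahead with imaging.

She sizes the experiment in the usual way. Take a as 0.5, b as 0.25 and their mean m as 0.375. Then n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)² gives about 58 evaluable mice per arm, for 80% power at two-sided 5% significance.

Evidence on these strain effects is thin, and laboratories get differing results. When you change hosts yourselves, check images against sections, as she has already done.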